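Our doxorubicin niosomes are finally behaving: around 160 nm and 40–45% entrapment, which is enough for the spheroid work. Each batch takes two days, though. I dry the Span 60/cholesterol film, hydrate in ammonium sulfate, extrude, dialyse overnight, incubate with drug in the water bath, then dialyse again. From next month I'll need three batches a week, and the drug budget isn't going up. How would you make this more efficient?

I'd make one large batch of empty niosomes each week and replace both dialyses with desalting columns. Each loading then takes about two hours, with the same formulation.

1. Prepare and extrude three batches' worth together. Store at 4 °C in the ammonium sulfate, so there is no gradient to run down.
2. On the day, exchange one portion into your external buffer on a Sephadex G-25 column. A PD-10 takes 2.5 mL in about 15 minutes, and the spin protocol limits dilution.
3. Load straight away at your usual drug ratio.
4. Remove free doxorubicin on a fresh column at room temperature, collecting the first red, cloudy band.

Compare the first run with a dialysed batch, and check size and entrapment from week-old stock before relying on it. If column recovery is poor, dialyse a portion of stock the night before and use a column only for the final cleanup.

To stretch the drug, try loading for an hour at room temperature, since the water bath may be draining the gradient. If you load in PBS, also try 0.1 M Tris, pH 9, which leaves more doxorubicin uncharged to cross the bilayer. Formulations differ, so compare small portions with your current method. Alkali can precipitate or degrade doxorubicin, so include a vesicle-free control, check total drug recovery and finish in pH 7.4 buffer.

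Three batches will still use more drug, so scale each to what the spheroids need. It's also worth one small trial with half the drug per amount of niosomes, which could cut waste if capacity is limiting, though the vehicle control must rise to match. If loaded vesicles hold their drug for a week and you don't need independent preparations, simply load once and split it.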